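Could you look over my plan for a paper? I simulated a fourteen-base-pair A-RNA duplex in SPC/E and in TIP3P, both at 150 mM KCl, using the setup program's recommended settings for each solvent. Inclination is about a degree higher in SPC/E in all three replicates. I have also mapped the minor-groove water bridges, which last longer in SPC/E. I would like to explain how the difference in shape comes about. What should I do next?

A quick write-up would credit hydration for what is probably mainly an ion effect. Recommended settings change the ion parameters too, and the usual SPC/E potassium binds more at the major groove and phosphates, even at equal concentration.

Run SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, matching boxes and ion numbers. Count K⁺ within about 3.5 Å of the RNA in all four setups. If binding and inclination follow the ion set beyond replicate noise, credit the ions for that share. Bridge lifetimes cannot separate these causes.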